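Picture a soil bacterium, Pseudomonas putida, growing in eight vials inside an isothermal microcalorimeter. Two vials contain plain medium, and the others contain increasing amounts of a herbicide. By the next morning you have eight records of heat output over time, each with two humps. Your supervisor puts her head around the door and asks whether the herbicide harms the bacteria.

Most of you would compare early growth rates. But those ignore the second hump, and they can stay steady while maximal rate and nutrient affinity shift in compensating directions. Instead, plot heat flow P against cumulative heat H. Fit each phase separately, keeping H cumulative, with P = r0·H·(H0 − H)/(H0 − H + Hf). Here H0 marks nutrient exhaustion, r0 is maximal rate, and larger Hf means weaker apparent affinity. Compare both r0 and Hf with the control, phase by phase, before you call any dose harmless.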